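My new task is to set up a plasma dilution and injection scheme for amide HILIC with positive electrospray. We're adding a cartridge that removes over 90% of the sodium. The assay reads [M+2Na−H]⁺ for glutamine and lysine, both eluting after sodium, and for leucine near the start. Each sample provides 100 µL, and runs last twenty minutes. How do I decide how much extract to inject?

I'm changing what surrounds the analytes as they enter a sensitive step. Material left from a crude mixture can throttle such a step, so purification may increase output even while taking something away. An enzyme that opens sequencing adapters barely cuts in a finished ligation but works after column cleanup, probably because an unknown inhibitor is gone.

My sensitive step is ionisation, and sodium throttles it. Sodium is also in the ions I count, which tempts me to inject extra to make up for its loss. If the peaks grow instead, I could push them beyond their linear range and underestimate high concentrations.

I can't deduce the balance, but the reported pattern, on limited evidence, follows elution order. Desalting can increase these adducts for polar amino acids after the sodium band, probably because suppression restricts them more than sodium availability does. Only the earliest, least polar ones decrease. I'll therefore allow for glutamine and lysine rising while leucine falls. I'll start at the existing volume and compare absolute areas with precipitated-only extracts. Then I'll test eight spiked levels, accepting a volume only if each analyte has at least five within ±15% of nominal, covering our working range.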